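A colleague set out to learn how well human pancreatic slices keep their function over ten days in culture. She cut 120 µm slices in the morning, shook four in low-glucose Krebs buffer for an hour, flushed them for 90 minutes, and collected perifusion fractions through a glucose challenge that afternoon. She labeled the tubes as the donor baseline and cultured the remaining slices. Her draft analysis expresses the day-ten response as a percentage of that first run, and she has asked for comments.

That percentage would probably flatter the culture. Freshly cut slices respond weakly to glucose for a time, apparently even after such careful washing, so her denominator is likely too small. No correction factor exists.

With the next donor, she should keep slices on gas-permeable dishes for about 24 hours, then wash and perifuse them for the baseline. She should divide each fraction's insulin by mean basal insulin and compare areas under the curve within that donor. Because recovery is documented in few donors, running adjacent slices on cutting day would be a useful check.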